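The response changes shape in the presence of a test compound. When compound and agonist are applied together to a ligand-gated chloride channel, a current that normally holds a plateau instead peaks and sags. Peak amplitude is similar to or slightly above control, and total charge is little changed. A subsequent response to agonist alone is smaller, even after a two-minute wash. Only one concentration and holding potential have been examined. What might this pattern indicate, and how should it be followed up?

The likeliest explanation is slowly developing, slowly reversible inhibition, possibly requiring open channels. The peak occurs before much compound has bound, the sag shows block developing, and the next response is small because compound remains bound, trapped or dissolved in the membrane. Peak and charge from that first application can therefore make a potent inhibitor look inactive.

Slow binding alone would not explain a reproducibly higher peak, but an allosteric antagonist can potentiate on first contact and inhibit afterward. Lotilaner can do this on fly GABA receptors at low agonist concentrations, though it needs testing for your compound and channel.

The next candidate is positive modulation with enhanced desensitization. A higher peak with preserved charge would fit, although recovery would have to be very slow. Rundown or a shifting chloride gradient is less likely if controls of similar size hold their plateau and repeat well.

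The quickest discriminating experiment uses three groups of fresh cells with stable controls. Give one five pulses of EC50 agonist plus compound, another compound alone for the same exposure, and the third agonist plus vehicle. Wash briefly, then test all with agonist alone. Loss only after coapplication indicates dependence on activation, loss after compound alone suggests resting-state binding or membrane retention, and equal loss with vehicle means rundown. Measure end-of-pulse current and its ratio to the peak, and check whether a prolonged tail is preserving the charge.

Then follow recovery for 10 to 20 minutes, comparing rested cells with cells given regular agonist pulses. Faster recovery with agonist favors trapped blocker, whereas desensitization should recover at rest. Also test at EC10, where potentiation is easiest to see. Use unexposed cells without preincubation and analyze each pulse separately, since averaging can cancel an early increase against later inhibition. Try three compound concentrations spanning at least tenfold. A sag rate rising linearly with concentration is consistent with simple block.

Finally, compare two holding potentials, such as -80 and -40 mV, with brief ramps early and late in the response. Voltage-dependent inhibition supports a pore site, though an uncharged blocker may show none. A moving reversal potential with preserved conductance indicates chloride redistribution, so reduce expression. If nothing recovers, run a fresh cell with agonist alone to check for compound leaching from the tubing, and report inhibition at a fixed exposure time using one concentration per cell.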